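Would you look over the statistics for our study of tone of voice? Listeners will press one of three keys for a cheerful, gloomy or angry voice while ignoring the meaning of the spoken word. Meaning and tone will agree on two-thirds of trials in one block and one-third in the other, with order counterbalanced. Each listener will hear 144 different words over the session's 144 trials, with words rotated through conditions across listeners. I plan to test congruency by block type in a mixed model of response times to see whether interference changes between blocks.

Your model is appropriate. Extra adjustment matters when words return and sometimes demand the key they demanded last time. Allowing for those matches cancels the block effect in first blocks of three-colour keypress Stroop tasks. That finding varies by laboratory, so anyone reusing words should compare adjusted and unadjusted fits.

With 144 words in 144 trials, your listeners never hear a word again, so none has a previous response to match. Fit `congruency * block_type` with random effects for listeners and words, and report the interaction as the change in interference.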